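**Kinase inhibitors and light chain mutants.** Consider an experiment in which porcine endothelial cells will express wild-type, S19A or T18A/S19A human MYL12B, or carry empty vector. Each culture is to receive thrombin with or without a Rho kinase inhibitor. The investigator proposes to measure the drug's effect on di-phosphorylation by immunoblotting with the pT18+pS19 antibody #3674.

A weaker S19A band would not show a loss of di-phosphorylation, because #3674 binds this mutant on blots when T18 alone is phosphorylated. Standard electrophoresis conceals the difference. Phos-tag gels reveal it by placing unphosphorylated, mono-phosphorylated and di-phosphorylated chains successively higher.

Probe paired Phos-tag blots with #3674 and a total-light-chain antibody. A band shared with the vector lane should be reassigned to endogenous protein. When the S19A band occupies the one-phosphate position and is absent from the double mutant, interpret its response to the inhibitor as a change in T18 phosphorylation.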